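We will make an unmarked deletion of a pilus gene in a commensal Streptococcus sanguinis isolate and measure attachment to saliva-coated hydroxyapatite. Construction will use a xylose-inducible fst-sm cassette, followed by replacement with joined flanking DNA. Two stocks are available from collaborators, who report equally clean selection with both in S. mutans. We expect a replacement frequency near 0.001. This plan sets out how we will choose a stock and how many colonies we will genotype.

The primary analysis will compare the stocks in our isolate at the pilus locus. Their equivalence in S. mutans cannot guide us, because one repressor residue can leave selection intact there and nearly eliminate it in a relative.

We will first sequence the repressor, promoter, ribosome binding site, and toxin gene, and check the genome for a matching antitoxin. XylR(A7T) is our preferred allele, since XylR(A7S) appears roughly twentyfold weaker in S. sanguinis. That expectation rests on one strain.

For several clones per variant, we will calculate R as CFU/mL without xylose divided by CFU/mL on 1% xylose. A variant passes with R of at least 1,000 and normal uninduced growth. A value near one will count as failure and prompt a change of variant and a test at a second locus.

Using measured R and replacement frequency f, we will calculate p = f/(f + 1/R) and genotype at least ln(0.05)/ln(1 − p) colonies. We will include a no-DNA control, verify marker loss and the edited sequence, and confirm any attachment defect by complementation.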